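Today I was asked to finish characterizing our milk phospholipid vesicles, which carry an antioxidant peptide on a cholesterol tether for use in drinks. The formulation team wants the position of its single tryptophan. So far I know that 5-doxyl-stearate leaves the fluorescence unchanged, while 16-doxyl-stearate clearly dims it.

I can't turn that into a depth. An exposed tryptophan could behave this way, probably because the 16-doxyl end loops back toward the headgroups. I'll therefore measure acrylamide quenching in buffer and on vesicles, comparing slopes of unquenched over quenched intensity versus concentration, and overlay the emission spectra. A largely preserved slope and a peak around 350 nm would mean exposure, while strong protection plus a blue shift would mean burial. Since loose peptide would mimic exposure, I'll require a separate di-8-ANEPPS binding curve before telling the team it lies on the surface.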